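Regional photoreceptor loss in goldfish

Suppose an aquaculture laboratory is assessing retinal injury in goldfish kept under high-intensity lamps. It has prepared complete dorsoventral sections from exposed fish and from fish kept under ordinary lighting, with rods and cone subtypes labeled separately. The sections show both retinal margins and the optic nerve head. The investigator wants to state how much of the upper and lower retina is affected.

Such a comparison requires halves of equal arc length, which an anatomical landmark may not provide. In zebrafish, the optic nerve head is sufficiently ventral that a mostly ventral band of rod damage can lie dorsal to it. Dividing there can invert the conclusion, and converting lengths to percentages cannot return damage to the correct side. The zebrafish pattern should not be presumed in goldfish, so the nerve's position must be measured.

Follow the retinal curve from ventral to dorsal margin, and let m be half its length. On this scale, record the lower and upper lesion limits, a and b, for each subtype. Where loss is graded, apply one threshold relative to position-matched controls. The ventral extent equals max(0, min(b, m) − a), and the dorsal extent equals max(0, b − max(a, m)). Express both as percentages of m and compare them within animals.

Test narrow lesions by varying m within the tracing error. Extent describes the territory injured, whereas severity requires cell counts at specified distances from the midpoint.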